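Dear student,

When does a measurement become a treatment? Cell biologists locate the lipid PI3P with fluorescent proteins that bind it. Bound lipid is unavailable for its normal work, so a recycling compartment breaks up, even in cells that glow only faintly.

Neurophysiologists may have a similar problem. Their pipettes spill fluid while approaching neurons, and its ATP and GTP possibly silence connections before anyone can count them. Each method touches the working structure and then reports on it as though it were untouched.

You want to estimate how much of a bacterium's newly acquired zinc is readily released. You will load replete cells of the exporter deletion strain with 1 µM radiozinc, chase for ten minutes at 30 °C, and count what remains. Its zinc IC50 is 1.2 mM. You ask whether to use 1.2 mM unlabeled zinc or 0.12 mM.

Your chase reaches the exporters as those tools reach lipid and synapses. You can't simply omit the active ingredient, as one can from a pipette, and still have a zinc chase. Too much may inhibit the cells or dilute their internal label, so releasable zinc could be scored as tightly held.

Take 0.12 mM. The chase is itself a metal exposure, and raising it tenfold to the IC50 can slow initial tracer efflux by about 40%. The effect on an endpoint is less certain, so follow time courses at several doses. Measure total zinc by ICP-MS before and after, and discard doses that slow release while content shoots up.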